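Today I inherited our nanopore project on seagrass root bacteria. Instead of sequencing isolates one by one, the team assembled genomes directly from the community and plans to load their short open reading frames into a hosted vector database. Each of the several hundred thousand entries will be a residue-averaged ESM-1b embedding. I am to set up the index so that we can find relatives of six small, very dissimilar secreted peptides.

The setting I care about is the metric. A cosine index could miss a true relative with all six queries, leaving an empty result that means little. I will upload raw vectors, disable normalization and rank by smallest Σ|qᵢ − xᵢ| between query and entry. If Manhattan is unavailable, Euclidean will do, provided nothing rescales the vectors to unit length and recreates the cosine order. Results elsewhere are mixed, so I will first check that my known peptides retrieve each other in the full database's top five, excluding themselves.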